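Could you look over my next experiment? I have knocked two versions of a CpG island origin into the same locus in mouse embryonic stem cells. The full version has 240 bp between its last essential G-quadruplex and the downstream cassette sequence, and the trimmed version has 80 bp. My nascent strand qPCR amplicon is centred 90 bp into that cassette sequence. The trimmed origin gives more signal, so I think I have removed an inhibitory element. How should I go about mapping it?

First establish that there is anything to map. Your amplicon lies 330 bp from the quadruplex in one line and 170 bp in the other. Even with long strands, that approach towards the initiation peak could roughly double the signal.

Keep your primers for the full origin. For the trimmed one, centre a new amplicon 250 bp into the cassette, restoring 330 bp. Calibrate both on their own line's genomic DNA. The effect is little tested, so compare another matched distance too. Pursue the inhibitor only if the excess persists at both.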